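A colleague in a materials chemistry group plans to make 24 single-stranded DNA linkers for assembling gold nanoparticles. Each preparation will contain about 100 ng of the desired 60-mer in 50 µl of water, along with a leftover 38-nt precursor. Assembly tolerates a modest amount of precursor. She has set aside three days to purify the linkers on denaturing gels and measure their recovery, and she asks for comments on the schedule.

The gels would work, but they offer more purity than this assembly needs. Routine SPRI cleanup is no substitute, since it doesn't discriminate at these lengths. The same beads become selective when isopropanol is adjusted at 7.5% PEG, and they can then separate single strands of 19–66 nt that differ by about 20 nt.

The important choice is the alcohol concentration. Strands close to her linker's size reach half recovery at roughly 39%, and those close to the precursor's size at roughly 48%. She should work between them. Adding 87 µl of SPRIselect suspension containing 20% PEG and 95 µl of neat isopropanol to each preparation gives 41%. After magnetic collection, washing and elution, she can expect around four fifths of the linker and a tenth of the precursor.

Before using real preparations, she should put each oligo through her own beads alone at 38%, 41% and 44%, reading input and eluate fluorometrically. The low end sacrifices linker for cleanliness, while the high end admits more precursor. If any setting meets the assembly's tolerance, she should adopt it and cancel the gels.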